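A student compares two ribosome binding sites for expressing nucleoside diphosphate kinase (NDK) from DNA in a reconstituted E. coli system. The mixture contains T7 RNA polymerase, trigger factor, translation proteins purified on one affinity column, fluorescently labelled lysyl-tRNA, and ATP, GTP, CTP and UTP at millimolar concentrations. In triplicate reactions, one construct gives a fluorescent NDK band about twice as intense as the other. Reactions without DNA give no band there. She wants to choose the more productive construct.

**Question 1. When would host NDK in these components spoil an experiment?**

It would matter if CTP had to come from CDP through newly translated NDK. Contaminating enzyme would then make CTP regardless of the gene. One would omit trigger factor, which can retain NDK activity despite repurification, give the other tagged proteins two stringent affinity passes, and wash the ribosomes with salt and detergent.

**Question 2. Does she need to do that here?**

She does not, because CTP is supplied and nothing waits for the new enzyme to make it. Her signal also comes from label incorporated during translation, so any host NDK is invisible on the fluorescence scan. Extensive cleaning could lower the yield and make her bands harder to measure.

**Question 3. How should she choose?**

She should keep the mixture as it is and use equal DNA concentrations, incubation times and gel loads. She should subtract local background from unsaturated bands and compare the replicate means and their spread. If the difference clearly exceeds that spread, she should take the brighter construct.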